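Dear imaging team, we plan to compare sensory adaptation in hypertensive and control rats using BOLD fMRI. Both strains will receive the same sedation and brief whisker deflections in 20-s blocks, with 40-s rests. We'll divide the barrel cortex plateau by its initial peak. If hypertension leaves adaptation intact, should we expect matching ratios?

Dear colleagues,

You would be applying one index to two physiologies, with each stimulus arriving before the last response has cleared. Anything else that differs between them and enters the index will pass for the property you want. Gut pathologists face this with healthy green monkeys, whose colons look leaky by macaque staining standards, possibly because they retain more bacterial material.

For you, the candidate is the dip after each BOLD response. In human block designs, successive dips add together and lower the plateau while mostly sparing the peak. We suspect the same in rats, so the ratios needn't match. The strain with the smaller dip would look less adapting, though we can't predict which that is.

Please measure the post-block offset along with the peak and plateau. In humans, we would use 6–10 s after the block ends, but set your windows from both strains' pooled trace. Plot the ratio against offset in controls, then compare plateaus between rats with similar peaks and offsets. A gap due solely to accumulated undershoot should disappear in that comparison.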